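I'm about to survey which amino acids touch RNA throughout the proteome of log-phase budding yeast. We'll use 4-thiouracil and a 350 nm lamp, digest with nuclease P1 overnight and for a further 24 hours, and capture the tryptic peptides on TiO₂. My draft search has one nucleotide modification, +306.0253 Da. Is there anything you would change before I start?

Your preparation yields more identifications with a two-phosphate adduct than with the monophosphate expected from P1, so your draft misses the commonest form. That additional phosphate belongs mainly to the nucleotide rather than the peptide, though how it arrives is an open question.

Put +385.9916 Da beside +306.0253 Da. Run this version and your draft, both at a 1% false discovery rate, because the payoff still needs measuring. If you gain matches with persuasive fragment coverage, keep both masses. If you don't, use your draft for this dataset.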